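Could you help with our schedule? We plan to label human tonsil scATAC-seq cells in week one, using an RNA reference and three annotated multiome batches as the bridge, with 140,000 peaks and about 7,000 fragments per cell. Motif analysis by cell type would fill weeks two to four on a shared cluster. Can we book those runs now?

Your timetable rests on calls made from many more features than each cell has counts. In data so empty, fine distinctions can be mostly noise, and grouping features may improve prediction. If your peaks behave that way, mixed-up cell types will blur the motif differences, and three weeks of runs may need repeating.

In healthy marrow, gene activity can beat peaks even with a bridge, probably because filling in the zeros matters more than keeping enhancers. Tonsil may differ, so allow a few days to find out.

Score each gene by fragments in its body plus 2 kb upstream, identically in bridge and query. With labels mapped to shared categories, take each batch as the bridge and predict the other two from ATAC alone. Choose the input with the lower average per-type error, and book the motif runs to follow that choice.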